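A label earns the name "specific" among the things it was tested against. Elsewhere, it may pick out others too.

PCR primers meant for the diatom genus Pseudo-nitzschia also amplify a diatom of another genus in Arctic water. Its product is of a plausible size, so counting every product adds a false species unless sequenced references identify it.

Likewise, two biosensors used to report the signalling protein Gs also respond when Gq/11 proteins are activated. Receptors that engage both seem to drive more Gs activity than they do, until an inhibitor removes the extra signal. In both cases, the target's name is given to everything detected.

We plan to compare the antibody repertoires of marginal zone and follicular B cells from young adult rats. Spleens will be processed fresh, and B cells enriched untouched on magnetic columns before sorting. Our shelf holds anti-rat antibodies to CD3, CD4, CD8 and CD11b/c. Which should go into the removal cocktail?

Each antibody will discard whatever it binds, and CD4's reputation for sparing B cells comes from mice. It stands where the primers and sensors do, with marginal zone B cells as the unintended match. Here, though, no later analysis can restore what was thrown away.

In rats, most marginal zone B cells carry CD4, nearly half at about T-cell brightness, while follicular cells are spared. Staining predicts that anti-CD4 could remove half or more, leaving a repertoire drawn disproportionately from CD4-low cells.

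1. Omit CD4 from the cocktail and the sorting dump channel.
2. Remove T cells through CD3 and myeloid cells through CD11b/c, after testing both antibodies on unseparated splenocytes.
3. Sort marginal zone cells as CD45RA-positive and HIS57-bright.
4. Divide output by input counts for each subset. Marginal zone recovery well below follicular recovery signals selective loss.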